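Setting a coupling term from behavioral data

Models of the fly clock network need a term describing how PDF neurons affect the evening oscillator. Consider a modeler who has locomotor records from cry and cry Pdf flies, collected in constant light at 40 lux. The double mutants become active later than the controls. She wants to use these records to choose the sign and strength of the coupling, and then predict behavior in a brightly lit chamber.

A quick fit would encode "PDF advances the evening oscillator" and could predict the wrong direction in the bright chamber. Flies lacking CRY and PDF can peak hours after controls in dim light and hours before them in bright light, although the controls hardly move.

Before fitting, record about 30 flies per genotype at each of 30, 300 and 1,000 lux, adding the chamber's intensity. Match temperature and entrainment, and measure light at the tubes. Collect nine days for period and rhythmicity, but take fitted cosine peaks on day two, before mutant rhythms fade. At each intensity, calculate the mutant-minus-control difference of circular means, d, and wrap it as ((d + 12) mod 24) − 12. Resample flies to test for change across intensities, and repeat the series.

If the sign changes, a fixed advance cannot represent PDF, and the model must include brightness. It must also allow for the mutants' shorter period. Even then, it describes behavior. Assigning the shift to the oscillator requires measuring PER amplitude and localization in the evening neurons.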